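A normal halo on skim milk does not show that an isolate is a cooperator. When *Pseudomonas aeruginosa* PAO1 is passaged on casein, rpoS mutants arise that clear milk normally and pass the adenosine test for LasR function. Yet they cheat: they grow poorly alone and, when rare, outgrow cooperators. They can reach about a quarter of a population within three weeks, and the usual plates count them as cooperators. They fail alone because they lack the secreted aminopeptidase PaAP, which halos do not report. A likely explanation for their advantage in mixture is that they use their neighbours' PaAP while saving the cost of the whole RpoS regulon, although functions that RpoS normally represses could also help. Be alert whenever you passage bacteria on protein and use halos to judge which isolates cooperate or can feed themselves. To find these mutants, add a plate with N-acetyl-L-glutamate (NAG) as the sole nitrogen source.

1. Alongside milk and adenosine, patch every isolate, including apparent cooperators, onto ammonium-free M9 agar with 0.5% NAG and 0.5% sodium pyruvate. Include the ancestor and its rpoS null mutant as controls.

2. Read the plates after 24 hours at 37°C. Score no or marginal growth as probable RpoS loss, and keep those isolates out of your cooperator count, however good their halos look.

3. Partial rpoS mutants can pass all three plates. To catch them, retest in liquid NAG medium for 18 hours from an OD600 of 0.05. Wild type exceeds 1, null mutants barely grow, and partial mutants can lag near 0.2.

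4. Sequence rpoS in a few NAG-deficient isolates and confirm that they cheat. One workable test is to grow each for 24 hours in M9 with 1% caseinate as the sole carbon source, both alone and mixed 1:99 with a cooperator. Match the pair for psdR, a gene whose frequent loss speeds growth on casein. A cheater grows poorly alone but faster than its partner in the mixture. Include a few isolates that passed all three plates as controls.

Hidden cheating and the NAG screen are established for this strain on casein, and the cheating occurs with or without working psdR. Other strains and other protein media could have the same problem, and the reason the mutants fail on NAG is unknown, so check before trusting either halos or NAG there. Patch about 90 halo-positive isolates from a late passage onto NAG beside both controls, and follow up failures as in step 4. If the controls differ, make NAG part of your routine screen; if they do not, use rpoS sequencing and growth alone on your protein before calling an isolate a cooperator.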